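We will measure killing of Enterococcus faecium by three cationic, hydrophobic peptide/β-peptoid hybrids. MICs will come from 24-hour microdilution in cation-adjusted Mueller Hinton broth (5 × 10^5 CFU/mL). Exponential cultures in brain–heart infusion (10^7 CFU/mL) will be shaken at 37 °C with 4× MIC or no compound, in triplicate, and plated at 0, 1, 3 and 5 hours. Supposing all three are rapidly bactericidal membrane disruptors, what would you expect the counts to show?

My first question is whether 4× MIC still means much after moving to brain–heart infusion. Its components could bind cationic, hydrophobic compounds, and better growth could raise the MIC. But cation-adjusted Mueller Hinton already contains competing salts and peptides, and neither broth contains serum. Potency would need to fall about fourfold to erase the margin, whereas I would expect roughly twofold or less. That could slow killing but is unlikely to abolish it.

I also wonder about the twentyfold larger inoculum soaking up compound. If each cell binds roughly ten million molecules, 10^7 cells per mL remove about 0.2 µM. Assuming typical micromolar MICs, most of the dose remains free.

So I expect all three compounds to reduce counts steeply, by at least three logs to 10^4 CFU/mL or fewer, probably within one to three hours and possibly reaching the detection limit by five. Their rates may differ, and a small surviving tail would not surprise me. Untreated cultures should rise to roughly 10^9 CFU/mL by five hours. If one compound killed unexpectedly slowly, I would measure its MIC in brain–heart infusion at the higher inoculum before doubting its mechanism.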